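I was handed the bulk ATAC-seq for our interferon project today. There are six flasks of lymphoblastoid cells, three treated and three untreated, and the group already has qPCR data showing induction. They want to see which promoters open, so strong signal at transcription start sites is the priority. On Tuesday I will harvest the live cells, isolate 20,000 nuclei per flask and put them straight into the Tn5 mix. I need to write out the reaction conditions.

Does the emphasis on promoters call for a hotter reaction? It would if these nuclei had been fixed in formaldehyde, because 55 °C then improves start-site enrichment, at some cost in mitochondrial reads and enhancer coverage. Mine go directly from living cells into the enzyme, so they have no crosslinks. In native nuclei, 55 °C would lower the very enrichment the group wants. I will tagment all six samples at the usual 37 °C for 30 minutes, then purify and amplify as normal.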